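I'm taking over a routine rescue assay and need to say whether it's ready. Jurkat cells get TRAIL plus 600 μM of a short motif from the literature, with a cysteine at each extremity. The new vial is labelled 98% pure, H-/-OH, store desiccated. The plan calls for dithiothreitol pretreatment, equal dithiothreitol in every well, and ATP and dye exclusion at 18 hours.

Reductant carryover is the obvious confounder, but it's the same in all wells.

I'm less sure about applying a borrowed dose to a newly bought reagent. A dose belongs to one exact compound, and a shared name can conceal small differences right next to the groups that react.

Our label says that both ends are free. The version of this kind of peptide that protects is capped, though papers often don't show that in the name. With terminal cysteines uncapped, it can instead be severely toxic to lymphocytes. Nobody has pinned down the threshold or which end is responsible, but at 600 μM I should expect damage. With TRAIL in every peptide well, I might mistake that for a simple failure to protect.

It isn't ready, then. I'll compare the certificate against the published methods and get acetylated, amidated peptide, with controls to match. I'll also add a preliminary plate without TRAIL: both forms, 10 to 600 μM, same medium and density, 18 hours. The rescue assay can go ahead with the capped form at doses whose blank-subtracted signal is at least about 90% of untreated.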